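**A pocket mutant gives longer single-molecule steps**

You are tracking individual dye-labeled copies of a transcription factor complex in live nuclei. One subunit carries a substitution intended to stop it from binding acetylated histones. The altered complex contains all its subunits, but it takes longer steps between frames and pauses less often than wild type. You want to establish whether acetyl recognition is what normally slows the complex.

Most people first collect more tracks and refine the fit. That measures the difference more precisely without identifying its cause. Nuclear mobility largely reflects contacts with slow partners, and one substitution can break several contacts while sparing assembly. In influenza polymerase, for instance, the PB2 cap-pocket mutant F363A forms normal trimers but loses most of its RNA polymerase II association and moves roughly four times faster. Its speed therefore cannot be assigned to cap binding.

1. Confirm the intended defect in your own construct. Measure acetylated ligand binding directly, and test a dependent function beside wild type. A published description is insufficient, since a mutant can behave differently between laboratories.
2. Check the contacts you meant to preserve. Purify both complexes through a tagged, unmutated subunit. Blot for the remaining subunits and likely endogenous anchors, such as RNA polymerase II. Divide partner signal by recovered complex and compare replicates. If a partner is depleted, choose another substitution.
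3. Add an independent mutant if you can afford it, and put it through the same tests.
4. Label the same unmutated subunit throughout. Track wild type, validated mutants and a fast subassembly with identical settings, aiming for about 30 cells over three transfections.
5. Estimate apparent diffusion from short two-dimensional displacements using MSD = 4Dt + b. Here MSD is mean squared displacement, D is the diffusion coefficient, t is the time lag and b allows for localization error. Inspect cells separately, because fast ones may lack a subunit.

If validated mutants consistently speed up, acetyl recognition probably contributes to retention. If one lacks binding yet moves normally, recognition is probably not a major restraint, and you should suspect an extra defect in any faster mutant. Inhibitors provide only supporting evidence and need subassembly and free-label controls. Averages can also conceal changes in a small active fraction.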